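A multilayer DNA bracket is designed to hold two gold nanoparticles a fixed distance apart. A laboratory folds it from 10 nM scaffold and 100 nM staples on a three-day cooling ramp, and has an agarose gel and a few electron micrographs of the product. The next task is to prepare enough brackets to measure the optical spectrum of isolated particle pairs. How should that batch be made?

Origami usually acquires its staples within a narrow temperature range, and because this roughly doubles the scaffold's mass, the folding mixture scatters more light as it happens. Even multilayer objects can finish in 1–4 hours, sometimes above 60 °C. Further warmth appears mainly to join finished objects together, and joined brackets would contaminate the spectrum with larger gold clusters.

Place the mixture in a temperature-controlled fluorometer with excitation and detection both at 350 nm. Denature at 65–67 °C, then descend by 1 °C every 30 minutes, noting which steps give large rises and how long each takes to level off. Fold the production batch with 15 minutes at 67 °C, followed by those steps alone. Allow 10–30 minutes for fast steps and about an hour for those that keep climbing. Then cool quickly to 4 °C.

Aggregates also scatter, so inspect a gel and image the extracted monomers before attaching gold. The evidence for short programs is qualitative and covers few designs, and some structures may need longer.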